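Cysteine modification is meant to reveal how a chosen site affects a transporter. I have been reading that, for inward-facing sites, inhibition looks incomplete when too little reagent crosses the cell membrane, and adding enough detergent completes it. What strikes me is that replicates can agree closely while sharing the same shortfall.

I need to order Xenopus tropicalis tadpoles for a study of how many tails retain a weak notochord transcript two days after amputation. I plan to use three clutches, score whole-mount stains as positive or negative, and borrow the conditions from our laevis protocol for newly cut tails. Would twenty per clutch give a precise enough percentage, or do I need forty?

I would be replicating a measurement on closed specimens that was proven on open ones. If a barrier keeps the reagent out, more samples only sharpen an underestimate. My equivalent of the cell membrane is the epithelium over the healed notochord, so I could confidently report a loss that never occurred. It happens in frog tails processed this way, though I need to check its extent in ours.

The first animals must go to calibration on two-day stumps. I will try the conditions that recover signal after healing: 15 minutes in proteinase K, washes lasting 10 minutes in PBS with 0.2% Tween, and 24 hours in BM Purple with levamisole. Once the positive fraction agrees with hybridization on sections from siblings, I can use it to choose the sample size.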